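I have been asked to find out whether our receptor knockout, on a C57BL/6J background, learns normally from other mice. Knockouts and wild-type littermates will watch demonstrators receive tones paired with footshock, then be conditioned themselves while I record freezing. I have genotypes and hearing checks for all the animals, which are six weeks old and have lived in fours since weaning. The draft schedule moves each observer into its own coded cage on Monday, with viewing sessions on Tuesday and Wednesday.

Monday is the day I need to change. Individual cages would simplify blinding and might make the mice more interested in a demonstrator. But C57BL/6J observers living alone from just a day before watching go on to freeze less, mainly during their own conditioning. If I weaken learning in the wild types, I could hide a real knockout deficit. I will code the animals by ear mark and leave them together.

My schedule will run as follows.

1. The groups already have the necessary two to four weeks together, apart from demonstrators. On Monday, I will transfer each whole group to a clean cage.
2. On Tuesday, I will prime each observer with five minutes in the chamber and a single unsignaled two-second, 0.5 mA shock.
3. Observers will watch two demonstrators get ten 30-second tones ending in shock, one every 120 seconds. Waiting mice will stay outside the room, since they can learn from distress calls.
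4. Everyone will sleep with their usual cagemates, then watch again on Wednesday.
5. After about 15 minutes alone in a clean cage, each observer will get five tones without shock and five with it.
6. I will compute 100 × seconds immobile / seconds scored, using 30 seconds on tone-only trials and the 28 preshock seconds otherwise. Trials 1–6 reflect socially acquired fear, and trials 7–10 reflect direct acquisition.

Each genotype needs equally housed and primed controls watching tone-only demonstrators, plus an unpaired group to catch nonassociative freezing. I will pilot the shock level so that scores have room to differ.

The housing evidence is thin, comes from young mice in mixed-sex, mixed-strain cages, and offers no mechanism. To check it in our line, I would cross housing with observation and test the interaction.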